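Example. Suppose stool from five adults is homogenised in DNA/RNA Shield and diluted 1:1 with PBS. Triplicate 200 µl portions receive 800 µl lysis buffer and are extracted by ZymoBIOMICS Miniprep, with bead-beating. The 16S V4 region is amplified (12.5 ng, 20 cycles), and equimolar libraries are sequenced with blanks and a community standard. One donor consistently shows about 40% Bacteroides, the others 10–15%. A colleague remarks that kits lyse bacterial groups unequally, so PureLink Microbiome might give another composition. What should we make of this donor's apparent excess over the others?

Consider what a Bacteroides cell experiences here. Once homogenised in Shield, it is inactivated and its DNA is protected. Dilution with PBS won't revive it, so it cannot multiply while waiting. If it breaks open early, its DNA still travels with the homogenate into lysis buffer.

During bead-beating it opens easily, while some thick-walled neighbours may remain intact. That can inflate its share, and PureLink could indeed give different percentages. However, every donor's cells receive the same treatment. To turn 10–15% into 40%, recovery of Bacteroides relative to everything else would have to be about four to six times greater in this donor alone. Different neighbours can make the bias somewhat donor-dependent, but this would require losing roughly an extra three-quarters or more of all the other DNA, consistently. That is unlikely with bead-beating, and the tough organisms in your community standard would flag generally poor lysis.

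I would treat the excess as real: this donor's sample has a substantially higher relative abundance of Bacteroides. Another kit might change the percentages and the size of the gap, but should leave this donor highest. Report the 40% as a share of 16S reads obtained with this protocol.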